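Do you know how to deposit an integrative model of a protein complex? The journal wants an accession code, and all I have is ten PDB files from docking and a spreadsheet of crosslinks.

Yes, it goes to PDB-IHM (formerly PDB-Dev), the wwPDB's archive for integrative structures, at pdb-ihm.org. It issues a PDB accession code, and your files are most of what you need. The main job is combining them into one IHMCIF file, which is mmCIF extended to describe the restraints and modelling.

1. Decide what the ten models represent. They can go in one entry, as an ensemble if they form one cluster or as separate groups if they are alternative solutions. Deposit the ones the paper relies on and pick a representative.

2. Make chain IDs and residue numbering consistent across the files, and collect the construct sequences and UniProt accessions.

3. Tidy the spreadsheet to one crosslink per row, with both proteins, both residue numbers, the linker and the distance limit used. Include restraints that the models violate, and distinguish links used in docking from those kept for validation.

4. Write down the source of each starting structure, the software versions, what was rigid or flexible, how many models you generated and how you chose these ten.

5. Deposit the mass spectrometry data in PRIDE or another ProteomeXchange repository, so you can link its accession. If a collaborator or facility has the raw files, ask today, as this can be the slowest part.

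6. Build the entry. For a single deposition I'd convert the coordinates to mmCIF, upload them to the deposition site and add the rest through its forms and CSV uploads. The python-ihm library is better if you script or expect revisions, and has examples to adapt.

7. Submit, request a hold until publication, and send the journal the code and validation report when they arrive.

Before uploading, check that each crosslink maps to the expected residue type, since tags often shift the numbering. Allow a few weeks for curation, and tell the editor it's under way. If the crosslinks only checked the models and never guided docking or selection, ask the curators first, because ModelArchive may be the right home.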